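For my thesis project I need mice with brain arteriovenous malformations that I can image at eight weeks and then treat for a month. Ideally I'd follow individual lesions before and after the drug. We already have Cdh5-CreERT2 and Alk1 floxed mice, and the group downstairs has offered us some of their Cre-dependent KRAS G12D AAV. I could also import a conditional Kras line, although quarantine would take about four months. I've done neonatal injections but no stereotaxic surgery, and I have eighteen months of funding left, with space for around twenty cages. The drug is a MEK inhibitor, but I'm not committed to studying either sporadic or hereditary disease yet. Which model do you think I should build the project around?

I'd build it around sporadic, KRAS-driven AVMs, using the offered AAV in your Cdh5-CreERT2 mice. KRAS signals directly through MEK, you can start now, and intravenous delivery needs no stereotaxic surgery. The main risk is producing so many lesions that mice die before twelve weeks, so start with a pilot.

1. Check the capsid, promoter, titre and available volume. You need a capsid that reaches brain endothelium, such as BR1 or PHP.V1, and the latter depends on a permissive background such as C57BL/6.
2. If it is PHP.V1 with a CAG promoter, inject retro-orbitally at P5, with 100 µg tamoxifen subcutaneously in the same session. Pilot 1×10⁷, 3×10⁷ and 1×10⁸ GC in four mice each, plus Cre-negative controls. Sparse lesions need only rare initiating events, so expect roughly two per brain at 3×10⁷ GC, whereas even 1×10⁹ gives dozens and shortens survival. These doses are provisional and specific to this vector and age.
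3. Image at eight, ten and twelve weeks with time-of-flight angiography and T2*, and confirm shunting with terminal latex casts. Choose the dose giving a few trackable lesions with good survival.
4. For the main study, randomise by baseline burden and treat for four weeks. If your drug is trametinib, 1 mg/kg daily by gavage is a usual starting point. Budget for 12 to 15 per arm, injecting about half as many again to cover deaths and lesion-free brains, and treat the mouse as the experimental unit.

Staggered cohorts should fit twenty cages. Reserve one vector lot for the whole study, and let baseline slip to ten weeks if lesions are still too small.

With a different vector, I'd inject at about four weeks, trying 3×10⁹, 1×10¹⁰ and 5×10¹⁰ GC. A week later, give tamoxifen at 75 mg/kg daily for three to five days.

If you lack usable lesions by month four, switch to AAV-BR1-KRAS G12V in young adult wild types. It is a published model that needs no breeding, and would be my first choice if the offered capsid is unsuitable.

Alk1 is better if you decide on hereditary disease, but widespread endothelial deletion kills within days to a couple of weeks, so you'd need focal induction, and the MEK rationale is weaker. I'd skip the Kras import, because quarantine and crossing would consume about half your funding period.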